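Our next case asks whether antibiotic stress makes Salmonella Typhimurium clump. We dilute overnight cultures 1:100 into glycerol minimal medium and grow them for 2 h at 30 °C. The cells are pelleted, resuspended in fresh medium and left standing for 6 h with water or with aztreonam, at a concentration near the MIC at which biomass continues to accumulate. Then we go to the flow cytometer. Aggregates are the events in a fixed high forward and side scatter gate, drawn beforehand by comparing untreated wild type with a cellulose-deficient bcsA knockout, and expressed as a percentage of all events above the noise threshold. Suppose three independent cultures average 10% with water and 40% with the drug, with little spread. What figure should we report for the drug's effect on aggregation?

A cytometer records the light scattered by each passing particle, and one very long cell can scatter as much as a clump of short ones. Aztreonam inhibits PBP3 (FtsI), which builds the division septum, so near the MIC cells keep elongating without dividing. Even in glycerol medium, six hours allows roughly two or three mass doublings, giving filaments several times the normal length.

Could those enter our gate? We drew it using untreated cells of normal size, so many will. Filaments form only in the drug arm, which means the water control cannot correct for them, and blocked division also leaves fewer small cells in the denominator. This could explain the whole rise, and would be just as reproducible as clumping.

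We therefore have no aggregation figure to report, only that high-scatter events rose from 10% to 40%. To get one, we should count filaments and true clumps by microscopy, and run the bcsA knockout with and without aztreonam. A similar rise in the knockout would show that the shift does not need cellulose.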